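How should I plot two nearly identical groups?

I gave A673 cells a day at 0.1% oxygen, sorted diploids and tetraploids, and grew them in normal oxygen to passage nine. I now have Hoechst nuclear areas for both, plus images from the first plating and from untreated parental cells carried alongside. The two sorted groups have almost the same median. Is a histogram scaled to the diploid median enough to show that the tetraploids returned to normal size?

Best answer: That plot could label both populations normal when both are enlarged. Cells that are diploid on leaving severe hypoxia can acquire big nuclei several passages later, while never-hypoxic diploids stay as they were. Your ratio would then approach one without any tetraploid shrinking.

Change the denominator first. Unexposed sorted diploids at passage nine would be ideal, but your parallel parental culture is an acceptable fallback. Plot log2(area / passage-matched parental median) for every group, using shared bins that cover the pooled range. Give each group's median ratio and its percentage above the parental 95th percentile.

Next, measure those first-plating images. If the diploid fraction started small and rose while the parental and tetraploid cultures held steady, the diploids caught up. This behavior has only thin support from a single line, so your own early images matter.

Finally, get current DNA profiles or chromosome counts, since matching areas don't prove matching karyotypes. Review the sort purity for tetraploid carryover. When you repeat the sort, include both unexposed fractions, gate with a cell cycle reporter, and measure every few passages.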